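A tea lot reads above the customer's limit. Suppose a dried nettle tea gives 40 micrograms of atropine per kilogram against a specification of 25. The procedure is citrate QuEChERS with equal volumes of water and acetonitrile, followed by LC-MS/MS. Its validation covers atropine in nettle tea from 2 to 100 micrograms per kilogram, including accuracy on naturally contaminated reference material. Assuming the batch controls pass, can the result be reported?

The validation covers this analyte, in this matrix, at this concentration. That settles whether the extraction is suitable.

Added water deserves attention when a new citrate QuEChERS method is being developed for tropane alkaloids in dried herbal tea. Spiked tea gives smaller peaks with equal volumes of water and acetonitrile than with acetonitrile alone, so development should begin without water. Smaller peaks do not in themselves make a calibrated result wrong, however. This procedure has already been shown to be accurate with its water step included, and the reading is twenty times the bottom of its validated range. Removing the water would exchange a proven procedure for one that needs validating.

Handle the finding as you would any other exceedance:

1. Confirm the retention time and ion ratio against the standards.
2. Record the passing blank, calibration and recovery controls.
3. Verify the sample mass and dilution factor.
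4. Apply the established measurement uncertainty and the agreed decision rule.

Report the result, and keep the hydrated extraction in service.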